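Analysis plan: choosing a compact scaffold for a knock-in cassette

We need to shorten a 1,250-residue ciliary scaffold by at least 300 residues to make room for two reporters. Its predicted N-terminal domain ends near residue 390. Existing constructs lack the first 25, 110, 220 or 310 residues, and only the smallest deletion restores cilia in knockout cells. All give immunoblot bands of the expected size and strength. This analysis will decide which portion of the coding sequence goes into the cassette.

A quick ranking would mark the N terminus as untouchable and might discard the only design that fits. Each failed construct retains part of a domain, which could misfold or obstruct the remaining scaffold despite a normal band. Cutting further may restore function.

Selection will therefore wait until we have tested the scaffold with the entire domain removed.

1. We will delete through residues 390, 400 and 410, and also cut from the C terminus to test the N-terminal portion alone.
2. We will score the fraction of ciliated cells for every construct, including mislocalized ones, counting enough cells to distinguish weak rescue from empty vector.
3. We will calculate rescue as 100 × (construct − empty vector) / (full length − empty vector) and plot it by endpoint. Any rebound will be confirmed in independent lines.

A rescuing deletion becomes a cassette candidate, with its loss of activity stated and its suitability limited to these cells. Recovery is possible, but its frequency is unknown. If all complete deletions fail while accumulating and binding a known partner, we will keep the domain and seek space elsewhere.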